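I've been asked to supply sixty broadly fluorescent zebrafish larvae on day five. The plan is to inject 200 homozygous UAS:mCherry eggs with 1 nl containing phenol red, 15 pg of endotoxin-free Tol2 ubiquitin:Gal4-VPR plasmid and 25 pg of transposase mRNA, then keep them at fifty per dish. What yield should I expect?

Dirty DNA is the usual fear with injections, but this preparation is endotoxin-free. What catches my eye is that the construct integrates and keeps making its product all over the animal. A protein can do its job well for hours and still be harmful over days. So red embryos on the first evening would tell me that the activator works, while giving me far too rosy a forecast.

In fact, I should expect almost no larvae. This dose of integrating, ubiquitous Gal4-VPR kills essentially all embryos by day five, although most tolerate QF-VPR. With VPR common to both, the blame falls on Gal4's DNA-binding domain, for reasons unknown.

Even a thousand eggs would give only rare survivors, probably expressing little driver. I'll propose QF-VPR and a QUAS reporter, piloted at 1, 3, 7.5 and 15 pg with transposase, and size the real session from the healthy red fraction on day five.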